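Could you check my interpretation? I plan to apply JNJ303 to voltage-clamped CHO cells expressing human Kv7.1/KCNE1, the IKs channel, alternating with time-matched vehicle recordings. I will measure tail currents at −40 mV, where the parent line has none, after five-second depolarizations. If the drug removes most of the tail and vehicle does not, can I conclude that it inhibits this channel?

Most people would worry about rundown, but your vehicle recordings account for that.

You are also assigning a drug-sensitive signal to one target, which misleads when the drug affects a second contributor. Catalase, for instance, can exaggerate peroxide's role in honey by also weakening another antibacterial ingredient. In zebrafish ventricles, JNJ303 prolongs action potentials while barely blocking the fish's IKs channel, so it probably acts elsewhere. There you would need slower late repolarization and a larger effect after IKr block before crediting IKs.

That mistake requires something else to contribute to the signal. Your parent cells have no tail current, so the tail belongs to the channel you introduced. Compare drug with vehicle as planned, and report inhibition of human Kv7.1/KCNE1.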